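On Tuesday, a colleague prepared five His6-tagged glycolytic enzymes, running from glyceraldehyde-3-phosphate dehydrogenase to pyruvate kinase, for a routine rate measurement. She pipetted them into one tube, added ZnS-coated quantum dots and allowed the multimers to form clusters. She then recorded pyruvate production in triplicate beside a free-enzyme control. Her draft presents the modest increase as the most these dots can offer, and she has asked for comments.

Calling this the maximum would mistake the performance of one recipe for the limit of the system. Her enzymes all met the dots at once, which typically gives middling flux. Introducing them in the order they react does better, and introducing them backward does worse. Quick, firm binding probably preserves a record of who arrived when, though that picture is unconfirmed.

She should begin again with dots and buffer, then add the dehydrogenase, phosphoglycerate kinase, mutase, enolase and pyruvate kinase. Each needs a gentle mix and 10 minutes to bind. In a neighboring tube, she should follow the same sequence but precede each enzyme with one fifth of the dots, spacing every addition by 10 minutes. Replenishing the surface can lift flux again, presumably by bringing more enzyme into the clusters.

Experience in other labs is uneven, so she needs her own comparison. Both preparations should run beside fresh premixed and free-enzyme samples, with three replicates, equal enzyme, a common final incubation and no shaking. The draft can then report the fastest and state how it was assembled.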